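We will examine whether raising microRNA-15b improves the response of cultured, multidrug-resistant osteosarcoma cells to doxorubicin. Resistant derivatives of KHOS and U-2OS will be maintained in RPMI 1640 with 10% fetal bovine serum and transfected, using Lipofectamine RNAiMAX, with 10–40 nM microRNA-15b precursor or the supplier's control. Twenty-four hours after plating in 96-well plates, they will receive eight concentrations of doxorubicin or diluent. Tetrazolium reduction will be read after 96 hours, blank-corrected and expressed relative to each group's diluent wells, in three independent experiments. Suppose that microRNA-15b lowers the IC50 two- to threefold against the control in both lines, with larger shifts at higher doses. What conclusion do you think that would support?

My first thought is that lipid delivery of a synthetic RNA could stress the cells or let more doxorubicin in, whatever the sequence. But the control cells also receive lipid and a synthetic duplex, so at matching concentrations that burden falls on both sides of the comparison. To explain the result, the microRNA preparation would need enough extra nonspecific toxicity to shift the IC50 two- to threefold in two separate lines. At 10–40 nM with RNAiMAX, I find that unlikely. The dose trend alone wouldn't exclude delivery stress, but a widening gap over the matched control argues against it.

Next I wonder whether microRNA-15b simply slows growth or lowers tetrazolium reduction per cell. Expressing each curve relative to its own diluent wells cancels a proportional loss of signal, so that alone would not move the IC50. Growth rate can still influence a 96-hour assay, but slower growth generally makes cells look less sensitive to doxorubicin, which works against the observed shift. I would worry mainly if the precursor alone left very little signal, and the raw diluent readings will show that.

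I would conclude that raising microRNA-15b sensitises these resistant KHOS and U-2OS derivatives to doxorubicin in culture, by about two- to threefold and in a dose-dependent way. That is an improved response as measured by viable, metabolically active cell mass. It leaves open whether the cells die or arrest, which targets are responsible, and whether sensitivity returns to the parental level.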